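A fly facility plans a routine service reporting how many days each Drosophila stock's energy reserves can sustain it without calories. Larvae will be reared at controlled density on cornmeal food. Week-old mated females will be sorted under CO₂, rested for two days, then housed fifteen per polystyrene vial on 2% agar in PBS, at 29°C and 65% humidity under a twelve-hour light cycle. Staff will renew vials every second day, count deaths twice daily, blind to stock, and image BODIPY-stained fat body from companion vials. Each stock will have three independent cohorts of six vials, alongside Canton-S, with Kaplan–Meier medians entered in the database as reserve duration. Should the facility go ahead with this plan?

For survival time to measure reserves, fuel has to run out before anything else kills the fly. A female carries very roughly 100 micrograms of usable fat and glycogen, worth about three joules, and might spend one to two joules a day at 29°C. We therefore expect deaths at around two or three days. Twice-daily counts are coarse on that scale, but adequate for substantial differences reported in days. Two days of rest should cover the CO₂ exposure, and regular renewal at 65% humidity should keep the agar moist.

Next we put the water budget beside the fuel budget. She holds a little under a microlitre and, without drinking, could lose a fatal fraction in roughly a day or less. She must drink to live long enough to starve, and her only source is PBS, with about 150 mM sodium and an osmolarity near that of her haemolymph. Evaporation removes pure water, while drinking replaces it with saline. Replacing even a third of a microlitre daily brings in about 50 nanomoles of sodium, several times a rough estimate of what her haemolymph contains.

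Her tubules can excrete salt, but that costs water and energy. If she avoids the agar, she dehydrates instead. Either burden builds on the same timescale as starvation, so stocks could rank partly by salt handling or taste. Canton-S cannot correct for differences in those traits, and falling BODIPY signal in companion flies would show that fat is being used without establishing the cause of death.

Before choosing a replacement, we need a third budget, for minerals. What does she lose that her drink does not return? Excretion carries away some potassium, magnesium and other ions. Plain water would lift the sodium burden but replace none of these, so it might also let her die before her fuel is gone. To withhold only calories, we want the minerals of an adequate diet without its nutrients. Our estimates are too rough to say how much longer she would then live, but medians from PBS clearly risk understating how long her reserves can last.

The facility should change the medium first, to 2% agar with the salts, trace metals and buffer of the defined holidic fly diet. Acetic acid in that buffer carries a few calories, so it should be left out and the pH adjusted to match. Before entering any medians, staff should run Canton-S and several stocks on this medium beside PBS agar and water agar, and reject any medium on which the flies die clearly sooner.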